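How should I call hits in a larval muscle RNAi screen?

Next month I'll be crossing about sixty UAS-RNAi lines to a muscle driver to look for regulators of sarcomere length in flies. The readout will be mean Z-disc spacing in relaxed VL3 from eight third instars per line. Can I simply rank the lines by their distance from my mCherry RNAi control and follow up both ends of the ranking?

Z-disc spacing in relaxed ventral-longitudinal muscle correlates with how big the larva is, and the odds are strong that this applies within third instars. Your ranking could therefore mix growth genes with sarcomere regulators. Different labs see different things here, so calibrate with your own control cross.

Pin about 20 control third instars of widely varying size in exactly the same way, and fit spacing against VL3 length. During the screen, measure VL3 end to end in every animal. For each line, take its mean fibre length minus the control's and multiply by your slope. That is roughly the shift you might get from size alone.

Where it is a meaningful part of the line's shift, recompare using only fibres of, say, 400–500 µm, and make sure the leftover length gap predicts very little. For knockdowns that themselves change fibre length, try it as a covariate first. Keep both versions, since that adjustment hasn't been validated and may bury true hits.

Match ages, and exclude Tubby progeny, whose sarcomeres are shorter. Prioritise lines where size is clearly irrelevant or the shift survives correction.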